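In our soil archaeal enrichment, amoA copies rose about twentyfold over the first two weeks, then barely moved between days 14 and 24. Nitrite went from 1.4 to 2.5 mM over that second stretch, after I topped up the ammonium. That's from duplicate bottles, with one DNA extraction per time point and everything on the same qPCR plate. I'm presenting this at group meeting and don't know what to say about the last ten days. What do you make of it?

Your data can't yet tell a plateau from continued growth. The first 1.4 mM of nitrite accompanied the population you had on day 14, so another 1.1 mM at the same yield would increase it only about 1.8-fold. That's less than one qPCR cycle, which is easily hidden by variation between single extractions. The nitrite rate also averaged about 0.1 mM per day in both periods, although it was probably higher by day 14, so activity doesn't seem to have kept accelerating.

At group meeting, I'd show each bottle separately, mark the top-up and say: "Ammonia oxidation continued after day 14. We'd expect less than one further doubling, which these measurements can't reliably resolve."

If there's time, rerun the DNA at 1:10 to check for inhibition, and make sure the late samples fall within the standard curve. Triplicate extractions from any saved material would be the best test.

If the plateau holds, the cells may be oxidizing ammonia with little growth, so check pH and try a transfer into fresh medium. If your culture relies on pyruvate, which gets used up scavenging peroxide, try raising it to half the total molar ammonium added in one bottle and see whether amoA climbs. It may make no difference in an enrichment, where bacteria often remove the peroxide. Bacterial ammonia oxidizers could also be contributing, which a bacterial amoA assay on the same DNA would reveal. Next time, take three well-mixed samples per bottle at each point, including just before feeding.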